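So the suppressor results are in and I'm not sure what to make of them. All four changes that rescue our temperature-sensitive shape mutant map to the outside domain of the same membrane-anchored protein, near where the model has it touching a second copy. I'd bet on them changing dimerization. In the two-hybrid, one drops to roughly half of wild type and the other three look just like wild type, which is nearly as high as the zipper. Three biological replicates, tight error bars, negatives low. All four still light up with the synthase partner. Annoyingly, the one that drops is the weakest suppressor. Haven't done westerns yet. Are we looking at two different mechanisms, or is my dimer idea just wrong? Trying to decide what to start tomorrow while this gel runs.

Your dimer idea is still alive, and you don't need two mechanisms yet. If these are full-length fusions, they can hide weakened dimers, perhaps because anchoring concentrates them or host partners bridge them. With wild type near the zipper, tighter dimers could be invisible too.

I'd start these tomorrow, in order:

1. Clone the whole outside domain behind T18 and T25, without anchor or signal peptide, so it stays cytoplasmic. Put each change in both fusions. Check wild type is strongly positive, since domains needing disulfides or the anchor may fail.
2. Blot the fusions. Low abundance could explain any drop, even with a positive synthase signal.
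3. Repeat the liquid assay at 0, 10, 50 and 500 µM IPTG, to compare variants below saturation.
4. Put any unchanged suppressors into an interface-weakened variant. Restored signal would support tighter binding.

Confirm by cysteine crosslinking the full-length protein in the native organism, which is also your fallback if the free domain fails. If they still match wild type, I'd favour a conformational change that activates the synthase.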